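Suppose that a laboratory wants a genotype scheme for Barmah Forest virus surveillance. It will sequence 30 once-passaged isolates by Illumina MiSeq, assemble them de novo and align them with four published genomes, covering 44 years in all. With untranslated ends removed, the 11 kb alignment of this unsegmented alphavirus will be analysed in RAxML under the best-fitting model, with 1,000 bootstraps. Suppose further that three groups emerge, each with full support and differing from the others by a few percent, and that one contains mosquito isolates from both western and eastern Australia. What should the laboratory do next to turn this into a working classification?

I'll begin by comparing the signal with the noise. A few percent of 11 kb is roughly 200 to 400 differences between groups. One passage might change zero to a few consensus positions, and a well-covered MiSeq assembly should contribute about as few. Those artefacts are around a hundred times too small to create the groups, and divergence this low is far from saturation.

Could recombination make a fully supported tree misleading? The genome is unsegmented, so reassortment is excluded, and although alphaviruses can recombine, it would take large exchanged tracts to blur these groups. That seems unlikely, and comparing trees from the nonstructural and structural regions would check it cheaply.

I also wonder whether the scheme will age too quickly. At a rough alphavirus rate of a few substitutions per genome per year, a decade adds tens of changes, against hundreds separating the groups. The categories should therefore last, although 34 genomes may miss rare lineages. A group spanning western and eastern Australia fits movement of infected hosts over those years, and simply means that genotype cannot be equated with place.

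I would go ahead and designate three genotypes with neutral numbered names, reconciled with any existing labels. The laboratory should define each as a supported clade, tabulate distances within and between groups, list distinguishing substitutions, and deposit reference genomes with dates, hosts and locations. New isolates can then be assigned by phylogenetic placement against that panel, with those falling outside all three left unassigned until independent genomes support a new group. For cheaper routine typing, a region of about 1 kb, such as much of E2, should carry roughly 20 to 40 differences, and can be adopted once it reproduces the full-length assignments for all 34 genomes.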